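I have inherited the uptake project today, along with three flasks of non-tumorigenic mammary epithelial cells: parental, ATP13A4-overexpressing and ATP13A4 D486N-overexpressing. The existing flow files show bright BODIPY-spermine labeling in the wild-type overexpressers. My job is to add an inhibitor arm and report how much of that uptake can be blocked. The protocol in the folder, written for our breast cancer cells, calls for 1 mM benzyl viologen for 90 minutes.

A blocker that lowers native polyamine uptake in cancer cells need not lower uptake driven by overexpressed ATP13A4 elsewhere. In cells like mine, I should expect benzyl viologen to look like vehicle. Copying the protocol could have me reporting almost no transport in cells that take up tens of times more spermine than their parents. The drug may act on a cell-specific step upstream of the pump, though that is unproven.

My main blocker will therefore be methylglyoxal bis(guanylhydrazone), or MGBG, a spermidine analog that competes for uptake.

1. I will plate all three lines for vehicle and blocker, with unlabeled wells for background. D486N is catalytically dead, so it supplies my baseline.
2. I will use heat-inactivated serum to limit polyamine oxidation. Aminoguanidine stays out as a precaution, since it also inhibits nitric oxide synthase, which supports endosomal uptake.
3. I will give 10 µM MGBG for 30 minutes before labeling.
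4. I will add 1 µM BODIPY-spermine for two hours, wash, and record mean fluorescence on the cytometer.
5. I will keep exposures brief and check viability, because overexpressers are sensitized to MGBG. Excess unlabeled spermine is a poor fallback, as even micromolar amounts can harm them within a day.
6. After subtracting background, I will calculate the fraction blocked as 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

Only the wild-type signal should fall appreciably. Blockade may be partial, and I can titrate within tolerated doses. If a drug does nothing despite a wide gap between wild type and mutant, I will trust the gap.

MGBG also inhibits S-adenosylmethionine decarboxylase, so I cannot call it specific. The overexpression evidence rests on one cell background, without purified protein, so I will include both compounds in my pilot.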